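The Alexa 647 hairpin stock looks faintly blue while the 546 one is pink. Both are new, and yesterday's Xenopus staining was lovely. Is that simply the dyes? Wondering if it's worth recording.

Yes, that's simply the dyes. Alexa 647 absorbs red light, so its solution looks blue, while Alexa 546 absorbs green and yellow light and looks pink. You're seeing the light that passes through the tube, which is why the color differs from the fluorescence you image. At the usual 3 µM hairpin concentration a faint tint is expected, and different dyes needn't look equally strong. Yesterday's lovely staining is the best evidence that both stocks are fine.

It's worth one line in your notebook, mainly to reassure the next person: "New hairpins, 647 faint blue and 546 pink, both stained Xenopus well." The details you're more likely to want later are these:

- Record the amplifier, fluorophore, lot number and date opened for each stock.
- Note the probe and hairpin concentrations, amplification time and embryo stage from yesterday's run.
- Save a representative image with its laser and detector settings, as a benchmark for future batches.

The tint is a handy check that you've picked up the right fluorophore, though it can't tell you the amplifier or distinguish h1 from h2. Keep the stocks dark at -20°C, spin them down before opening, and carry on as you are.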